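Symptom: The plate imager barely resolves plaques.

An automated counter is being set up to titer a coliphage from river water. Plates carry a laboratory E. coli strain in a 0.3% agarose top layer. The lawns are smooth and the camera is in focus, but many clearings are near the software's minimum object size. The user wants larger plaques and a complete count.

Replace the agarose with ordinary bacteriological agar at 0.3% (3 g per liter of broth). Despite its purity, agarose at this strength can cut plaque width by half or more and depress counts, and software adjustments cannot recover plaques that never appear. Avoid reverting to standard 0.5–0.75% top agar, which can understate titer severalfold. Evidence across phages is sparse, so plate identical dilutions in 0.2%, 0.3% and 0.5% agar with everything else unchanged. Keep 0.3% if going softer adds no plaques, and use that recipe consistently.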